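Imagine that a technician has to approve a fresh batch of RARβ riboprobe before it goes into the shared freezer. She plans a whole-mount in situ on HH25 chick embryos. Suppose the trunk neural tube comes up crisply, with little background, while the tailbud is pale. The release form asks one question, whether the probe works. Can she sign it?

Now, a pale tailbud would matter if she were asking where retinoic acid acts. The late chick tailbud stains weakly for RARβ despite active signalling, and you would map it with Crabp2.

But look at what she is certifying. Her only claim is that this batch detects its transcript, and crisp staining in the trunk neural tube shows exactly that. The pale tail is what we expect from a good batch. She needs no second target and no antagonist experiment. She signs the form and aliquots the probe.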